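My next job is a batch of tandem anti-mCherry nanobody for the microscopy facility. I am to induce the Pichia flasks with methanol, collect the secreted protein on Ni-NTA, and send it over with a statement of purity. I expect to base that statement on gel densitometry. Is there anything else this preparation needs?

Signing off from densitometry could mean calling a yellow sample pure. These nanobodies can bring along a pigment that the gel doesn't count and imidazole doesn't dislodge. High salt and Triton X-100 have proved no use either.

The detergent LDAO does remove it, with no evident protein loss. Since the facility needs clean material, I'll follow the imidazole wash with 20 column volumes of 1% LDAO on the resin, then 30 without detergent. I'll elute with 300 mM imidazole and send a 350–500 nm scan along with the gel.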